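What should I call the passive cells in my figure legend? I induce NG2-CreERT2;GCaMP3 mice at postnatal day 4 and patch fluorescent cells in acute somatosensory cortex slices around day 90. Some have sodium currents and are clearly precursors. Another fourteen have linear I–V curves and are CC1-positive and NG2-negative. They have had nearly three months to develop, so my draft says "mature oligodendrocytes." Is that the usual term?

**Best answer:** Write "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence." Three months allows plenty of labeled cells to make myelin, but their GCaMP3 signal dims along the way. You mostly see earlier stages, which already have your electrical and staining profile and probably lack myelin basic protein (MBP).

To claim maturity, trace biocytin-filled branches into MBP+ sheaths through individual confocal planes, since projections can mislead. The dimming has not been well quantified, but you can test for it by seeing whether myelinating cells emerge only after anti-GFP amplification.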